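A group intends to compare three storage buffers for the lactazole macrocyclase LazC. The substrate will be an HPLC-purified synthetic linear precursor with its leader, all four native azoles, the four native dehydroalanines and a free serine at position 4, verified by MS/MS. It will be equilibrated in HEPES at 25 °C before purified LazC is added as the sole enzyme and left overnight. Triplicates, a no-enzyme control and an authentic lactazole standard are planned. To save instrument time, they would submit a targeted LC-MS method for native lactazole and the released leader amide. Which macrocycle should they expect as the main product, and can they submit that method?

LazC joins two dehydroalanines in a formal [4+2] cycloaddition, then forms the pyridine through loss of water and elimination of the leader as a C-terminal amide. The remaining residues pass into the product as supplied. The outcome therefore depends on whether the synthetic precursor differs from the natural substrate in any way that the enzyme or mass spectrometer could detect.

The free serine at position 4 might look like an unfinished modification, but native lactazole retains that serine. Of the four native dehydroalanines, two are consumed in building the pyridine and two remain. An extra dehydration at position 4 would give a macrocycle 18 Da lighter, which a targeted method could miss. That would be a concern in a mixture containing the dehydration enzymes and their glutamyl-tRNA supply. Here LazC is the sole enzyme, and unactivated serine does not dehydrate appreciably in HEPES at 25 °C overnight.

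The synthetic peptide also has a different history, since it meets LazC fully modified rather than during assembly. Order of modification matters when several enzymes compete for intermediates, but HPLC purification and MS/MS have already established the covalent structure. The leader needed for recognition is present, and prior equilibration gives a flexible linear peptide time to relax from its purification conditions. Nothing stated favours another ring closure.

Across the three samples, storage buffer will accompany the enzyme and could alter ionisation. Dilution into a common reaction buffer and chromatographic separation of salts and glycerol from the macrocycle make that a small risk. Overnight incubation could bring all three reactions to completion, so a tie would mean that each buffer preserves enough activity for this reaction, without establishing equal rates. That affects interpretation but does not change which masses to monitor.

The authentic standard supplies the retention time and fragmentation needed to identify the product, the leader amide independently reports aromatisation, and the no-enzyme control reveals background conversion. The group should expect native lactazole, with serine 4 intact, and can submit the targeted method as planned.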